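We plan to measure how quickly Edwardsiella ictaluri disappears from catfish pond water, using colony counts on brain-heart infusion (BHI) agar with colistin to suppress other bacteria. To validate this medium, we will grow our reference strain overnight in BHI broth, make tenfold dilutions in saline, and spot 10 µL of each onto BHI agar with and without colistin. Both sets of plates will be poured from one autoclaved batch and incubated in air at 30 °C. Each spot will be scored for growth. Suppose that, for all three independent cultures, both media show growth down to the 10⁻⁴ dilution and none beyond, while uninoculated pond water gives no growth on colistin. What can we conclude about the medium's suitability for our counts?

Let us first work out how many cells those spots should contain. A well-grown broth culture usually holds around a billion per milliliter, so 10 µL of the 10⁻⁴ dilution carries about a thousand. The next spot should carry a hundred, and the next ten. Even a culture ten times thinner should give growth at 10⁻⁵. Yours gives none, three times over, on either medium.

Colistin cannot explain that, because the plates without it stop at the same place. Sampling luck cannot plausibly empty all those spots, and 30 °C suits this organism. A very thin culture remains possible, since the species grows slowly and you have not measured its density. Brief handling in saline should not kill nearly everything, and although early reading could hide tiny colonies, a normal two-day incubation should reveal them.

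What the plates share is one autoclaved base, incubated in air. Heated rich media can accumulate peroxide. Crowded cells can destroy it collectively with their catalase, while isolated cells die. That would give growth in dense spots and nothing in dilute ones, on both media alike. This mechanism is only a suspicion, but your comparison could not detect it.

It matters because pond counts depend on single, starved cells forming separate colonies, whereas your positive spots may represent crowds of healthy ones. If recovery worsens as cells become stressed, you would report disappearance faster than it really occurs. The blank pond water shows that colistin suppressed the background in that sample, but says nothing about recovery.

I would conclude that the medium is not yet validated for counting, and that the base agar may be missing most isolated cells. Before the pond experiment, run one countable spread-plate comparison on the colistin agar with and without catalase added after autoclaving, and judge both yields against a microscope count of the same culture. That will separate a thin culture from poor recovery and show whether removing peroxide repairs it. I am very sure the matching endpoints are insufficient, fairly sure recovery is poor, and only moderately sure peroxide is the cause.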